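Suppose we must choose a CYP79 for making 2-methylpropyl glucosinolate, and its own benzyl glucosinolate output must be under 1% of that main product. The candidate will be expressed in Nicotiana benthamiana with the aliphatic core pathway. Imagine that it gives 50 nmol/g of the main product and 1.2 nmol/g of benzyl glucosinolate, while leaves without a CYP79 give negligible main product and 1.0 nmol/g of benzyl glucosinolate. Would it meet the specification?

The control's benzyl glucosinolate is twice the permitted 0.5 nmol/g, so the verdict depends on whether that background is still present in the candidate's leaves. It need not be, since adding CYP79D2 makes it undetectable.

Write the candidate's mean as M = E + H, where E comes from the enzyme and H from the host in those same leaves. The no-CYP79 mean, B, measures the host in different leaves. Subtraction assumes H = B. Provided the enzyme does not raise host production, all we know is that H lies between zero and B. Because E cannot be negative,

max(0, M − B) ≤ E ≤ M.

Here E lies between 0.2 and 1.2 nmol/g before sampling error. Dividing by 50 gives 0.4% to 2.4%. Subtraction would report only the most flattering end and pass the enzyme. Even a reading equal to background would be unresolved, allowing anything up to 2%.

Include CYP79D2, which does not use phenylalanine, at identical downstream strain doses, and present unsubtracted values beside both controls under the pathway's name. Withhold approval and test phenylalanine directly, starting with oxime formation in microsomes given only that amino acid.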